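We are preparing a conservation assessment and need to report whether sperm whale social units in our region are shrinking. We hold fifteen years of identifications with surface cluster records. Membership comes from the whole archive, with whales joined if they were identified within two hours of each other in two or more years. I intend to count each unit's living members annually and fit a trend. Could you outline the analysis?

A quick trend could portray two small, dwindling units that joined forces as one comfortably large unit, and miss the merger entirely. Your rule projects late companionship back over all fifteen years. Removing lone bridging links won't repair this, since whole families may have become interconnected.

Settle membership before counting.

1. Within each provisional unit, score pairs for every well-sampled year as 2x/(a+b). Here x is days sharing a cluster, while a and b are each animal's days identified.

2. Split these annual networks using eigenvector-based modularity. Investigate scores above approximately 0.3, treating placements with absolute eigenvector values below 0.1 as doubtful.

3. Chart the subsets' days together and apart. Where separation steadily becomes near-permanent company, count the original units separately and report when they merged. Where contact comes and goes, count one unit and note its modules.

4. Fit your trend with the subsets combined and separated, because no established threshold distinguishes those histories.

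Sparse years may conceal divisions. Too few mergers have been described to predict whether you will find any.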